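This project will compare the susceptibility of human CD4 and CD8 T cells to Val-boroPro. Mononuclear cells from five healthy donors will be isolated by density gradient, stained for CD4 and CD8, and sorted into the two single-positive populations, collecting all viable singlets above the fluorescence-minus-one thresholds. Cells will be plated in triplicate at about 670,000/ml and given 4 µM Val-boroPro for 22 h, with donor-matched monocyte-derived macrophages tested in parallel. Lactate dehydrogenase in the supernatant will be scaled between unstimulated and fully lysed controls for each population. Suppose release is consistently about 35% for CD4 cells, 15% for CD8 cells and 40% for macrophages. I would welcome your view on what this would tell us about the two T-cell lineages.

The sort has no CD3 gate or monocyte exclusion, and human monocytes express CD4. They are dimmer than CD4 T cells, but collecting all viable singlets above the fluorescence-minus-one threshold will include them. At typical blood proportions, they could make up roughly a fifth to a third of the CD4 fraction.

That is enough to matter. Val-boroPro triggers pyroptosis in monocytes, and these larger cells can contribute disproportionately to lactate dehydrogenase release. Scaling to full lysis does not identify which cells died. Monocytes could therefore explain much or all of the gap between 35% and 15%, and would do so consistently across donors. The CD8 fraction will also contain some CD8-dim NK cells. The macrophage result confirms drug activity but says nothing about purity.

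Resting T cells can respond to Val-boroPro through CARD8, so some death may well be theirs, but these data would not establish that CD4 T cells are more susceptible. Repeat the comparison with CD3-positive, CD14-negative lymphocytes sorted into CD4 and CD8 populations, and verify purity before plating.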